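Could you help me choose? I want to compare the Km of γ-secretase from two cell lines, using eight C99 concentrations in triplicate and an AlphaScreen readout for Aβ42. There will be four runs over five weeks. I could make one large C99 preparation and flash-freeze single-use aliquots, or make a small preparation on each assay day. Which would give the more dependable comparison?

What separates your options is how long the material sits before use. A single batch is uniform only if it stops changing, and biological preparations often don't. Diagnostic laboratories face this with nasal swabs, whose RNA can decay in transit. Collecting into protease keeps it stable, probably by destroying the enzymes responsible.

Your transit is five weeks at −80°C, and your likely culprit is aggregation. Donor and acceptor beads can bind separate Aβ molecules in a cluster, making small amounts of product look larger. Nobody knows which way that pushes Km, so you could invent a difference between the lines or miss one.

Take the second option. Frozen C99 can look fully active at saturation while giving erratic, lagging or stepped readings at low substrate. The evidence is thin, and although things worsen after a week, shorter storage isn't proven safe.

Preincubate the solubilized membranes at 37°C for two to three hours while you purify, then start both lines together immediately. Read promptly, and serially dilute some low-substrate reactions, because synthetic Aβ won't reveal the fault. Concentration multiplied by dilution factor should be constant within replicate error.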